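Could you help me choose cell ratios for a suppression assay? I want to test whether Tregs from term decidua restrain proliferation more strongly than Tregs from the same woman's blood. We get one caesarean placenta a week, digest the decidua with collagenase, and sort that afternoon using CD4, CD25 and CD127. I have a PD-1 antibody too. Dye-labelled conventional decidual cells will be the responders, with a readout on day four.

Settle which cells enter the wells first. Some decidual Tregs are CD127-positive, so your current panel would test only a subset.

1. Add CD26 and sort live decidual CD4+ T cells that are CD25-high CD26-low, at any CD127 level. Continue sorting blood Tregs as CD25-high CD127-low.
2. Draw responders from the whole CD25-low/intermediate range, stopping short of the Treg boundary. Leave PD-1-high cells in, as those without FOXP3 look like conventional effectors rather than additional regulators.
3. Validate on several placentas, because reports conflict and the data are few. In fixed spare digest, count FOXP3/Helios double-positive cells inside the CD26 and CD127 gates. Divide by total gated cells for purity and by total double-positive CD4+ cells for recovery, then weigh both.
4. Titrate Tregs to responders at 1:1, 1:2, 1:4 and 1:8 as yield permits, with responder-only controls.
5. Restain every sorted fraction, since unequal purity can mimic unequal potency.

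Suppression by decidual cells sorted this way is unproven, so your assay will have to establish it.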